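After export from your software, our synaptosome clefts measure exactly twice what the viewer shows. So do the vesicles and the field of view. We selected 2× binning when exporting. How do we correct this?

Most likely the binning factor has been applied twice to the pixel size. Binning by 2 should halve the pixel count along each binned axis and double the pixel size, leaving physical distances unchanged. Since even your field of view doubles, this is a calibration error, and the image data should be fine.

1. Work out the correct pixel size by doubling that of the volume you exported from. For example, a tomogram 1,000 pixels wide at 10 Å per pixel should become 500 pixels wide at 20 Å. Start from the tomogram's value, since it may already have been binned during reconstruction.

2. Read the exported file's dimensions and pixel size. For an MRC file, IMOD's `header export.mrc` shows both.

3. If the dimensions have halved but the header shows 40 Å in this example, the export wrote the wrong value. Correct a copy with `alterheader -del 20,20,20 copy.mrc`, substituting your own numbers. Check Z separately in case only X and Y were binned.

4. If the dimensions have halved and the header correctly shows 20 Å, the measuring program or script is adding the extra factor. Set its binning to 1 and use the header value.

5. If the dimensions haven't changed but the pixel size has doubled, the data were never binned. Restore the original pixel size or export again.

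Reopen the file and confirm that the field of view matches the viewer. As an independent check, synaptic vesicles should be about 40 nm across. If the export gives that value and the viewer gives half, correct the viewer's calibration instead. Clefts are a less reliable ruler, since they can widen in synaptosomes that retain only an open patch of postsynaptic membrane. If the mismatch persists, export unbinned and use IMOD's `binvol -binning 2 input.mrc output.mrc`.

You don't need to retrace anything. Once the export is confirmed as the oversized one on all three axes, divide existing lengths by 2, areas by 4 and volumes by 8. Rerun anything that used a distance cutoff, such as docked vesicle counts.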